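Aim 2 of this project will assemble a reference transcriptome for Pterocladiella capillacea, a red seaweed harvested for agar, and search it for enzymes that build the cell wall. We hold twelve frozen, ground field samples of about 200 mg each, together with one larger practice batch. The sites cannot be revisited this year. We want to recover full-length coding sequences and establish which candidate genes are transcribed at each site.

Full-length assembly requires intact RNA, and each sample allows one attempt. We will therefore lyse frozen powder rapidly in guanidine, purify the cleared lysate on silica columns and treat with DNase. Despite the high polysaccharide content, we will not default to CTAB/lithium chloride, whose advantage lies mainly in phenolic-rich browns. In agar producers, columns generally recover at least fourfold more RNA with better integrity. Because species coverage is sparse, we will first extract the practice batch in triplicate, requiring adequate yield and a 28S/18S ratio of at least 1.0.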